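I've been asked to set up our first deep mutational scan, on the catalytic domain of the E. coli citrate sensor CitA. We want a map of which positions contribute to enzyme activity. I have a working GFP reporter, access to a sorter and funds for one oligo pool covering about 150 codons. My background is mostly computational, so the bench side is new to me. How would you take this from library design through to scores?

I'd use sort-seq, paired with abundance and autophosphorylation measurements. Unstable variants and dead kinases both look dark, while a weakened kinase may still drive full GFP, so sorting alone can miss catalytic positions.

1. Validate first. In a citA deletion, express tagged CitA at low copy and compare wild type, a phosphoacceptor histidine mutant and empty vector, with and without citrate. If you induce anaerobically, allow GFP to mature in air with translation blocked.
2. Before ordering, check whether GFP tracks activity. With a biochemist's help, purify wild-type, histidine-mutant and several ATP-pocket-mutant cytoplasmic domains, and compare initial [γ-32P]ATP labeling rates per protein. If weak kinases stay bright, try lower expression and recheck.
3. Design about 3,000 variants, covering every substitution plus synonymous and stop controls. Use three 50-codon tiles, each with its own amplification primers, so paired reads cover them without barcodes.
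4. Amplify for about 12 to 15 cycles, clone by Golden Gate and electroporate. Aim for 100 transformants per variant, and sequence to check evenness.
5. Sort induced cells into four bins, collecting several hundred cells per variant in each of two or three biological replicates. Record bin fractions and fluorescence. An uninduced sort reveals constitutive mutants.
6. Sequence about 200 reads per variant per bin. Convert reads to cell fractions, calculate mean log fluorescence, and scale each tile from stops (0) to synonymous (1).
7. Sort the library for abundance using a functional fusion to a second fluorophore. If that's too dim, blot selected hits.
8. Retest about 20 variants individually, including autophosphorylation of bright active-site variants. Positions with normal abundance but low signaling are your catalytic candidates. Unless GFP tracks activity, label unassayed bright variants "signals normally, kinase activity undetermined."

Rehearse with one tile before committing the rest.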